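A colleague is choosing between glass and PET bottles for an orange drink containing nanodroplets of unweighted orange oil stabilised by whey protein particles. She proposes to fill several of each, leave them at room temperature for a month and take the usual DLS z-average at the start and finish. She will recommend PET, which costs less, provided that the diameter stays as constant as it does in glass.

Two equally flat z-averages need not mean two equally stable emulsions. With dodecane and copolymer particles, a month's coarsening leaves that reading nearly untouched while polydispersity about doubles. Whether protein-coated orange oil behaves likewise needs checking before DLS chooses the packaging.

She should add analytical centrifugation of replicate bottles at both dates, plot the volume-weighted distributions together, and report their standard deviations beside their means. Widening or a new coarse population beyond bottle-to-bottle variation counts as deterioration, whatever the z-average says. PET should get the order only if it preserves the distribution as well as glass does.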